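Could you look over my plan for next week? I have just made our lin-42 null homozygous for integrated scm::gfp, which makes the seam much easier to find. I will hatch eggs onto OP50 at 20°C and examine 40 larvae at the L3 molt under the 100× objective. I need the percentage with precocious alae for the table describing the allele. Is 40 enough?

People usually treat the marked strain as equivalent to the mutant, but multicopy scm::gfp can nearly erase precocious alae in lin-42 nulls. More animals will not fix that.

Score your unmarked null alongside it by DIC, matching food and stage. Forty each will reveal gross suppression. Compare any-alae and complete-alae fractions with Fisher's exact test, and put the unmarked values in your table. If you need fluorescence, try elt-5::his-24::mCherry, which seems to preserve the phenotype. The evidence comes from a single allele, so give that reporter the same check.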